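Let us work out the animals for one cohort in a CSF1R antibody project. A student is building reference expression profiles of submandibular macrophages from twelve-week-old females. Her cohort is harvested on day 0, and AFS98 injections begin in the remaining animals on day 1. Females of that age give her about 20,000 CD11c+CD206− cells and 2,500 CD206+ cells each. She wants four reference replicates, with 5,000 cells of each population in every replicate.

Ask first whether anything stands between her known yields and this harvest. After animals have received CSF1R antibody, the two populations may shrink by different amounts, and either could become the scarce one. But look at the calendar. These glands are collected a day before anyone is injected. There is no depletion to allow for, so ordinary division gives the answer.

Take a safety factor of 1.4 to cover a disappointing sort. That raises her target from 5,000 cells to 7,000. A single mouse easily supplies that many CD11c+ cells. For CD206+ cells, 7,000 divided by 2,500 is 2.8, so she pools three mice. Four independent pools make twelve mice in all. Her figures are already sorted yields, so she need not subtract digestion losses again.

If she later sorts from the injected animals, she should check both subsets on that dosing schedule, since laboratories disagree about how well CD206+ cells survive. For the reference cohort, she books twelve mice and goes ahead.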